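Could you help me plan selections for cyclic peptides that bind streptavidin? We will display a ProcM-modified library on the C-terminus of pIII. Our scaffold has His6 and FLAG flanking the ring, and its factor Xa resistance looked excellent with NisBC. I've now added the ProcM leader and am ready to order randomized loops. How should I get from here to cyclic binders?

Most people would order the library and start panning, but yours could be entirely linear. The tags are part of the substrate, and highly charged FLAG can block ProcM modification despite working with NisBC.

First make the scaffold with the more neutral HA. Evidence for this rescue is limited, so compare both versions on phage, with and without ProcM. Calculate factor Xa resistance as 100 times digested over mock-digested signal. Randomize only a scaffold that clearly beats its enzyme-free control, then pan and confirm the hits' rings by fragmentation.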